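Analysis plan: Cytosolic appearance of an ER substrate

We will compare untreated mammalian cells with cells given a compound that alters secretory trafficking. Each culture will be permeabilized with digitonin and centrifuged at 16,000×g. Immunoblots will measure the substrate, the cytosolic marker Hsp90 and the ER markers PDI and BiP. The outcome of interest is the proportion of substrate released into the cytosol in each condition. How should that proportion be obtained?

The outcome will be measured after a second, faster spin. The 16,000×g supernatant can contain small membranes and their cargo despite clean PDI and BiP lanes, since those markers say nothing about membranes that lack them. A trafficking treatment could change this carryover, so we will check both conditions.

1. We will permeabilize 2×10^6 cells per sample in 100 µl of buffer containing 0.01% digitonin, on ice for 10 minutes.
2. After 10 minutes at 16,000×g and 4°C, we will retain the pellet (P16) and an aliquot of supernatant (S16).
3. The remaining liquid will be centrifuged at 100,000×g for 30 minutes at 4°C, giving a pellet (P100) and a supernatant (S100). This is the decisive step, as it removes detectable carryover and leaves free protein in solution.
4. Equal cell equivalents will be probed for substrate, Hsp90, PDI, BiP and the membrane protein ERGIC-53, which can expose carryover that the ER markers miss. An acceptable S100 will contain Hsp90 and none of the other three markers.
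5. Using unsaturated substrate bands, we will calculate the soluble proportion as S100 / (P16 + P100 + S100). We will also calculate P100 / (P100 + S100), the share of the first supernatant's signal that sediments.
6. S16 will be reported only as an upper bound on free protein extracted. It does not bound the whole cytosolic pool, because extraction may be incomplete.
7. Sedimented substrate could be enclosed, surface-bound or in large complexes. Any claim of enclosure will require survival in 0.3 mg/ml trypsin for one hour at 4°C, stopped with 4 mM TLCK. Controls must show digestion of purified protein and of detergent-treated sample.

If substrate stays soluble while ERGIC-53 clears in both conditions, later replicates will use one spin. If an appreciable share sediments in either, we will keep both spins throughout and compare only the S100 proportions.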